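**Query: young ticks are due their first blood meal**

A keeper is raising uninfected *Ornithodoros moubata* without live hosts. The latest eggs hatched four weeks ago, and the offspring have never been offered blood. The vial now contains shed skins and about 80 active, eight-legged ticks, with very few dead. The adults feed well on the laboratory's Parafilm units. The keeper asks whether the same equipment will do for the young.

**Assessment:** Yes, use the membrane units. First meals become a problem when larvae need blood but cannot readily attach to a membrane, as in *Ornithodoros tholozani*, whose larvae are immersed in blood overnight instead. Here, the shed skins and eight legs show that the ticks are already nymphs. *O. moubata* larvae moult without feeding, so there is no larval meal to arrange and no reason to immerse anything.

**Action:**

1. Prepare thinly stretched Parafilm as you normally would for this colony.
2. Fill the units with fresh, heparinized, *Borrelia*-negative blood and warm it to 37°C.
3. Place small groups of nymphs on the film and allow about an hour.
4. Move engorged nymphs to ventilated tubes under your usual holding conditions, and keep unfed ones for a later session.
5. Count feeding and deaths among all ticks offered blood, then moults among those that fed.

**If uptake is poor:** Check the temperature and look for air trapped between the blood and the film. Try one unit again before loading the others.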